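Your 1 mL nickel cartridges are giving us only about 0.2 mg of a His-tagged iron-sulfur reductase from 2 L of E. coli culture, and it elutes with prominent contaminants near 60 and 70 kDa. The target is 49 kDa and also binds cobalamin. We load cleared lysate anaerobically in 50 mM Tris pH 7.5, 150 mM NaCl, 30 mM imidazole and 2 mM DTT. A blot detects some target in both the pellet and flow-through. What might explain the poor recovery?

Most likely, too little properly folded target is reaching the cartridge, with weak binding adding to the loss. At 0.2 mg you are far below its nominal capacity. I'd consider these causes in order:

1. The target is misfolding or short of cofactors. This fits the pellet signal, and the contaminants could be the chaperones GroEL and DnaK. Induce with 0.1 mM IPTG overnight at 16 to 18 °C, supplying iron, cysteine and hydroxocobalamin, ideally in a ΔiscR host coexpressing the btuCEDFB uptake genes. A wash with 5 mM ATP, 10 mM MgCl2 and 100 mM KCl often releases chaperones.

2. The loading conditions are weakening binding. Some tags bind poorly in 30 mM imidazole, DTT can reduce the nickel, and large E. coli loads contain chelators that strip it. Use a fresh cartridge at pH 8.0 with 300 mM NaCl, 10 mM imidazole, 10% glycerol and 0.5 mM TCEP instead of DTT. Load at 0.5 mL/min, wash with 20 to 30 mM imidazole and elute with 250 mM. Check that your protease inhibitors are EDTA-free.

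3. The tag is poorly accessible. Move it to the other terminus, or use a longer linker and ten histidines. If there is an N-terminal signal peptide, a tag placed before it can also be cleaved off.

To distinguish these, blot equivalent proportions of pellet, cleared lysate, flow-through, wash and eluate. If most is in the pellet and lysis was complete, work on expression. Also exchange some flow-through into the new buffer and mix it anaerobically with fresh resin for an hour. Binding implicates the loading conditions, while continued failure suggests a hidden tag or soluble aggregates. Don't judge capture by colour, since reduced nickel and iron-sulfur proteins both look brown.

If purity remains poor, switch to a Twin-Strep tag or add anaerobic size exclusion. Even after optimisation, around 1 mg per litre can be respectable for these enzymes.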